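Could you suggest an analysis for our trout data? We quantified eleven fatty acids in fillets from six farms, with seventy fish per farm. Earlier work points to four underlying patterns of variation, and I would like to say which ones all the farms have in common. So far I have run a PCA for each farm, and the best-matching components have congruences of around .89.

Those values are weak evidence against sharing. Noise and rotation often keep identical components below the customary .95, even after optimal alignment.

Standardize within farms and fit one simultaneous component model to all six, forcing some loading columns to be identical and leaving the others farm-specific. Keep four components in total, and constrain zero, one, two, three, then four. Plot explained variance, and report as shared the components you can constrain before it drops sharply. Similar components can pass as identical, and evidence with few groups is thin, so check stability by resampling fish.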